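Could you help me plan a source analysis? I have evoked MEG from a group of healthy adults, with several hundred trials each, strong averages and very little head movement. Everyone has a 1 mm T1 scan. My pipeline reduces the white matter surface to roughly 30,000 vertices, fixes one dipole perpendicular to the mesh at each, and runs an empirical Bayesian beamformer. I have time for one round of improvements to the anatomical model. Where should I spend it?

Spend it on link vectors, which point from each white vertex to its pial partner. They approximate cortical columns, which can cross the white boundary obliquely, and lie about 25° from your present directions. Good recordings resolve errors of roughly 15°. The obvious refinements, restoring full-resolution normals or averaging them over patches, give only about 10°, so do not expect either to raise model evidence.

1. Reconstruct each person's white and pial surfaces with one-to-one vertex correspondence. Your scans are sufficient.
2. Decimate the white surface by removing vertices, keep those same surviving vertices on the pial surface, and copy the triangulation. Take particular care here, because independently reduced meshes no longer pair up.
3. Leave each source at its white position w and orient it as (p − w)/‖p − w‖, where p is the paired pial position. Recompute the lead fields.
4. With signs made consistent, calculate the angle between old and new directions a and b as atan2(‖a × b‖, a · b). A mean under about 15° promises little.
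5. Calibrate that cutoff by simulating active patches at your signal-to-noise ratio and inverting with directions rotated in steps of about 7°. Your threshold is where free energy falls 3 below the true model's. Noise affects it more than co-registration error does.
6. Invert identical real data under each candidate and subtract the free energy of your current model. Count participants above 3 and below −3 separately, then compare methods with random-effects family inference.
7. Inspect the peaks, which may move by around a centimeter.

If someone's data are very noisy, the choice will matter little. If their anatomy is unreliable, consider loose orientation constraints. Support for this approach is limited, concerns fit rather than true column direction, and does not cover coarser meshes or induced activity, so let step 6 decide.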